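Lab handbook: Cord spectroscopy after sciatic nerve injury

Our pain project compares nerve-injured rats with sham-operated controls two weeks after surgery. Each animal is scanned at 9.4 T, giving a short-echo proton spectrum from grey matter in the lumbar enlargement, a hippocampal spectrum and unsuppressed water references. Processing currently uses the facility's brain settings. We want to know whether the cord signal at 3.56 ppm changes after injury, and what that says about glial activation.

Fit this peak with both glycine and myo-inositol from the start. Brain convention treats it as myo-inositol, a glial marker, but lumbar grey matter is rich in the neurotransmitter glycine. The two signals lie about 15 Hz apart at this field, less than a typical cord linewidth, so integration cannot separate them. Glycine appears to dominate in mice. That evidence is narrow, so use these checks to test it in our rats.

1. Position the voxel identically within grey matter each time, because tissue composition changes glycine content.
2. Acquire at an echo time near 14 ms to preserve coupled signals. Reject water linewidths above about 28 Hz, since broadening worsens the overlap.
3. Use a sequence-matched basis containing both metabolites. This matters most, because omitted glycine can be counted as myo-inositol. Fit out to 4.2 ppm so that myo-inositol's 4.06 ppm resonance constrains its estimate.
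4. Repeat the fit without glycine and compare residuals at 3.45–3.65 ppm. Do likewise for hippocampus, where glycine is scarce. Including it should clearly help only in cord.
5. Accept Cramér-Rao bounds up to about 15%, and list how many rats pass per group. If myo-inositol mostly fails, record its change as undetermined, because a poor estimate cannot exclude a rise.
6. Scan phantoms and a few rats at an echo time near 30 ms to check the assignment. Scalar coupling suppresses myo-inositol there, while a weakened glycine singlet persists.
7. Verify that creatine is stable against water, since a falling denominator inflates every ratio.

Credit an increase to myo-inositol only when its other resonances rise too. Describe raised glycine as altered amino acid metabolism. To establish glial activation, stain the cords for astrocytes and microglia.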